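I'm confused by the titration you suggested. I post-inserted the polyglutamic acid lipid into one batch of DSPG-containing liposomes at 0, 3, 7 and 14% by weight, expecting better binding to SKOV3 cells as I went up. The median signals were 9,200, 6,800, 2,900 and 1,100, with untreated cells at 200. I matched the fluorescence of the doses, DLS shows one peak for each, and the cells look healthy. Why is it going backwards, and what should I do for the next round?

Most likely the polyglutamate is shielding your liposomes. Uncoated, they are already 46 times background, probably through DSPG binding scavenger receptors. Densely end-anchored chains are thought to form a hydrated brush that hinders cell contact, much like PEG, so adding more lowers binding. Alternatively, since 14% is near maximum loading, excess polymer lipid could form micelles that compete for binding or extract dye, and DLS easily misses these.

Purify the 0 and 14% samples by size exclusion, rematch fluorescence and retest. Recovery implicates micelles or free polymer, while a persistent gap favours shielding.

Next round, adsorb poly-L-arginine onto uncoated liposomes, then plain polyglutamate, washing after each. Adsorbed chains lie flatter, probably presenting many side chains together, and can raise binding well above uncoated. Check this in SKOV3 beside 0, 1, 3 and 7% grafts, on both your current liposomes and a version with PC replacing DSPG. Compare one hour at 4°C and 37°C to separate binding from uptake. Include a noncancerous line, since lower signal could still come with better selectivity.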